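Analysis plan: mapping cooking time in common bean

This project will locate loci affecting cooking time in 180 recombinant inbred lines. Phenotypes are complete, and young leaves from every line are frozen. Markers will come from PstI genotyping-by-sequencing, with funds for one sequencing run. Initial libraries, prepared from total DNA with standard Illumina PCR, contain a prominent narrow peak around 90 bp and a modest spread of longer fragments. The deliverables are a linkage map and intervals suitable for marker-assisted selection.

The map depends on adequate read depth at nuclear sites, so library preparation will be corrected first. We will treat the 90 bp peak as a probable mitochondrial amplicon. Dismissing it as dimer and filtering it out would leave its competition with nuclear fragments during PCR untouched, risking weak libraries and missing genotypes.

1. Origin will be tested under the initial protocol with six inputs: nuclear, mitochondrial, chloroplast, total and lambda DNA, and water. We will accept a mitochondrial source if the product is exclusive to mitochondrial and total DNA. Its appearance with lambda or water will trigger a reagent investigation.

2. Organelle DNA will be depleted before nuclear lysis. Frozen leaf powder will be dispersed in buffer (100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100, 1% beta-mercaptoethanol) to dissolve organelle membranes. Nuclei will be collected at 200 g for 10 minutes and extracted, and the supernatant will be discarded.

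3. Amplification will use two temperatures and primers able to anneal at 72°C, to discourage partial matches. A 2-minute start at 95°C will precede about 24 cycles of 95°C and 72°C for 20 seconds each, followed by 5 minutes at 72°C. Cycle number will be set for adequate yield without a shift toward shorter fragments.

4. Libraries will pass only if unselected traces show a diminished peak and a retained broad distribution. Peaks near 125 to 130 bp will be logged separately as likely adapter dimer.

5. Passing libraries will be pooled, gel-selected at about 200 to 500 bp and sequenced.

6. We will align reads, call nuclear SNPs, filter on depth and missingness, build the map and scan for cooking-time loci using permutation thresholds.

Steps 2 and 3 are the essential changes and will be applied together, since their individual benefits are unquantified. Mispriming remains an inference from one species and library design, so any primer change will require repeating step 1.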